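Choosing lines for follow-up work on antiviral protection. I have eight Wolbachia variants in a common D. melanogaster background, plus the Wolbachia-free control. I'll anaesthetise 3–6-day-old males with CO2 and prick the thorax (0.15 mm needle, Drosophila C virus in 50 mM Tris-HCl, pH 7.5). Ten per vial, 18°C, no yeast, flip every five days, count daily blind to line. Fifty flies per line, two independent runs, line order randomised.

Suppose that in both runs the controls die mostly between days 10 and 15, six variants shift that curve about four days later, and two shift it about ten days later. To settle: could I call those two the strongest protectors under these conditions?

If these two lines later proved to be the wrong choice, the step to suspect would be the inoculation. Your Wolbachia-free flies show that the challenge kills, but they can't show whether every line tolerates CO2, wounding and buffer equally. For that to explain the ranking, though, the procedure would have to cost the other six lines about six days of survival relative to the best two, in both runs. Deaths from handling and a fine needle usually fall in the first day or two and affect a small fraction of flies. They would appear as an early drop, whereas you describe whole curves moving later from a control window of days 10 to 15, which fits DCV at 18°C. The shared host background makes a large difference in wound tolerance less likely still, and randomised order stops drift in the inoculum from consistently favouring two lines.

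The other thing that control can't see is the cost of each symbiont. A harmful variant might protect well but kill its host, and so rank too low. That would require substantial mortality within roughly three to four weeks of pricking. Males at 18°C normally live for months, and even the life-shortening effect of wMelPop is much weaker at cool temperatures, so this is unlikely to reorder your lines. Buffer-pricked flies would document both points in the follow-up, but your choice needn't wait for them.

So yes, you can call those two the strongest protectors of the eight against DCV-induced death, in males of this background at this dose and temperature. A ten-day delay against a four-day delay, seen in both runs, is a sound basis for taking them forward. Treat them as a top pair without ranking one above the other, and measure viral titres next if you want to know whether they restrict the virus or help flies tolerate it.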